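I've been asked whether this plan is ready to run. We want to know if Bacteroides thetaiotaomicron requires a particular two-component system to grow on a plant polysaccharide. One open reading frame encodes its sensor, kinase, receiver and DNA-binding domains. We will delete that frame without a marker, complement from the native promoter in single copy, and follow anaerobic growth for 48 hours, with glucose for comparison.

One deletion is supporting a claim about an entire system, which makes me ask what it leaves behind. Surviving components can create a defect that total loss wouldn't. With a conventional kinase and regulator, either knockout can impair a trait that is normal when both are gone, possibly because the abandoned partner signals inappropriately.

For that to happen, a partner has to survive. Here kinase and regulator are one polypeptide, and we're removing its whole coding sequence. This strain is already the equivalent of a double deletion, so I have nothing more to build.

I'll approve the plan. We'll grow the wild type, mutant and complemented strain together on both carbon sources. If the mutant falters only on the polysaccharide and the gene rescues it, I'll conclude that normal growth on that substrate requires the system.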